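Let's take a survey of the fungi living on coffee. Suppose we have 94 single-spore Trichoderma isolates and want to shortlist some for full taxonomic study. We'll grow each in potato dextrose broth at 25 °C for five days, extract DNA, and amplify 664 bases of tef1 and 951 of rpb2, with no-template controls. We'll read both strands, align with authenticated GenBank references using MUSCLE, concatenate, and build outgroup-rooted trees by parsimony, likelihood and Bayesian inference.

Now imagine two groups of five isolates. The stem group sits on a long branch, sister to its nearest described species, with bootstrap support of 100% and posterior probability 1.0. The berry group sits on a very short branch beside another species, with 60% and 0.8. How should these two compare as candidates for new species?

My first question is whether both genes support each group, since concatenation can let one informative gene outvote the other. Agreement among three tree-building methods wouldn't settle that, because they all read the same alignment. For the stem group to be misleading, one locus would have to supply nearly all its divergence while the other scattered the five isolates or placed them inside a known species. Incomplete lineage sorting mainly troubles short branches, and tef1 and rpb2 are single-copy markers that generally separate Trichoderma species well, so I think that is unlikely on a long, fully supported branch. Conflict is much more plausible for the berry group, although too few informative sites would explain it equally well. Either explanation leaves that group the weaker candidate.

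I also wonder whether the long branch could be artificial. Five isolates read on both strands are unlikely to share the same sequencing errors. Misaligned tef1 introns could inflate the length, so I'd look over the alignment, but they would have to account for most of the distance to change my view. Long-branch attraction might give the group the wrong sister, but it wouldn't create its distinctness.

So I'd shortlist the stem group as a strong candidate for a new species. I'd treat the berry group as unresolved and lower priority: a very short branch with 60% bootstrap support and 0.8 posterior probability is quite compatible with variation within the neighbouring species, and I'd provisionally label it as close to that species. The full study of the stem isolates should include separate gene trees, pairwise comparisons with ex-type sequences of all close relatives, and morphology and growth characters before anything is named. The berry group would move up only if further loci or phenotype separated it consistently.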